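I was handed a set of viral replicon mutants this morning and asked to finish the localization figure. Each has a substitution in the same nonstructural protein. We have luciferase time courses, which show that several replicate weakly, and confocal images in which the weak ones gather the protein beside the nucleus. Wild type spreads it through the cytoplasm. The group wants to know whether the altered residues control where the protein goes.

A weak replicon makes less RNA and protein, which might change the picture whatever the mutation. What I need most is unrelated mutants that replicate just as poorly, imaged beside ours.

Removing replication by using a plasmid is tempting, but cannot settle this. Some hepatitis C NS5A mutants cluster from plasmids yet look normal in replicons, and a normal plasmid image would speak only for that expression system. I will check either outcome in replicating cells.

First, I will stay in our replicon and choose two similarly impaired controls from a functionally separate region, since neighboring mutations may share a mechanism.

Next, I will confirm the match at imaging time. Relative replication is luciferase divided by its four-hour value, divided by the same ratio for wild type. Viral protein must fall similarly too.

About 72 to 96 hours after electroporation, I will image wild type, test mutants, matched controls and a polymerase-dead background control together, adding a phosphomimetic for any phosphorylation site. Costaining double-stranded RNA or another replicase protein will show whether other components move.

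In randomly chosen positive cells, I will measure each punctum's shortest distance to the nuclear outline and separately count puncta. I will summarize per cell and compare across independent experiments.

If the controls resemble wild type and our mutants differ, low replication alone does not explain the change. If the controls share it, specificity is unproven. Fewer puncta are weaker evidence than redistribution, and neither proves that mislocalization causes the replication defect.

Finally, cells carrying impaired mutants can grow faster. To equalize confluence, I will electroporate SNAP-tagged wild type and CLIP-tagged mutant separately and seed them on one coverslip, after confirming that the tags leave replication unchanged.

Results are mixed between labs, so I must check that this comparison holds in our own cells.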